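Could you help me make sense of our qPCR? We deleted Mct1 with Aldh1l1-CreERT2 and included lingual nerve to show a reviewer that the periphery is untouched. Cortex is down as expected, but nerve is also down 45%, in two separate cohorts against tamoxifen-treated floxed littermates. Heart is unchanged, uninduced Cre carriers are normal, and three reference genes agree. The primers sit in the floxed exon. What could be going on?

Most likely the deletion is real, because Aldh1l1-CreERT2 can recombine in peripheral glia and Schwann cells express Mct1. Unrecombined cells, including perineurium, would supply the remainder. Normal heart doesn't clear nerve.

1. Run a PCR for the recombined allele on nerve DNA, with cortex and floxed littermate controls. A band confirms local deletion.
2. Locate it using a Cre reporter or MCT1 staining alongside SOX10.
3. If there's no band, consider secondary downregulation or Cre toxicity, and test tamoxifen-treated Cre mice without the floxed allele.

I wouldn't claim the periphery is untouched. Report the reduction, and check sciatic nerve, trigeminal ganglion and liver. If your conclusion needs CNS specificity, use local AAV-GfaABC1D-Cre in floxed mice.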